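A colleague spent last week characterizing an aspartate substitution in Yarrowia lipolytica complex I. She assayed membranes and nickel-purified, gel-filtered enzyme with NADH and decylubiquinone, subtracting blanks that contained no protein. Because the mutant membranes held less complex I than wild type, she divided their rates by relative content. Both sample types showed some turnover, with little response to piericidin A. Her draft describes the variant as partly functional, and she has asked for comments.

The measurements do not yet establish partial function. Yarrowia membranes contain NDH2, a second NADH dehydrogenase that reduces quinone despite piericidin. Variable amounts can also remain after both chromatography steps, so agreement between membranes and purified enzyme offers little reassurance. Protein-free blanks cannot reveal it.

The essential revision is to repeat both assays with 200 µM deamino-NADH, which complex I oxidizes while NDH2 essentially does not. She should use 200 µM decylubiquinone, test with and without 1 µM piericidin, and include wild type and parallel NADH reactions. Inhibitor-insensitive turnover seen only with NADH would implicate NDH2.

She should then compare unnormalized deamino-NADH rates with inhibited wild type of the same sample type. A matching rate that piericidin does not lower is background. Dividing it by a low complex I content would manufacture residual activity. An inhibited rate clearly above that baseline would justify a titration for resistance.

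Content belongs in a separate column. She can measure it with 100 µM deamino-NADH and 500 µM APAD⁺, adding piericidin and, for membranes, alamethicin, and following A400 minus A450 (3.16 mM⁻¹ cm⁻¹).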